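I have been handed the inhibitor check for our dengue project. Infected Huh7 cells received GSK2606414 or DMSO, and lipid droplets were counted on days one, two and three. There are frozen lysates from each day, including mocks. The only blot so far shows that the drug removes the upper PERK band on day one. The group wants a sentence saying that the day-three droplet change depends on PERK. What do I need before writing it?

A quick sign-off could credit PERK with an effect involving two sensors. In Zika-infected A549 cells, this drug spares IRE1α phosphorylation at 24 hours but partly lowers it at 48 and 72, and titration doesn't separate the effects. That evidence is narrow, so I must check our cells. I'll blot PERK, phospho-IRE1α and total IRE1α from every day, comparing phospho/total ratios between drug and DMSO. ATF4 and spliced XBP1 can't substitute, since they can fade while the sensors remain phosphorylated. If both sensors drop, my sentence will name both.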